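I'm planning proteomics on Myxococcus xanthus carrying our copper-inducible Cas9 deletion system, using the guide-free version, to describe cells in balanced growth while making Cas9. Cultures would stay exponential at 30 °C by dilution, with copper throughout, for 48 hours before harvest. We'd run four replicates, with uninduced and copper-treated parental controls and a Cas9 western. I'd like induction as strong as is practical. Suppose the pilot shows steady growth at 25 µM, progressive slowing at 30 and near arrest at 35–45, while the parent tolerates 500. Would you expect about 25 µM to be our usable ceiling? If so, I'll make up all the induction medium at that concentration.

Copper does more than switch on the promoter: it can damage proteins, disturb other metals and provoke oxidative stress. Could that explain arrest at 35 to 45 µM? The parent tolerates more than ten times as much, so ordinary copper poisoning is a poor explanation. The limit appears to come with inducing the construct.

What can Cas9 do without a guide? Targeted cutting is excluded, but it remains a large foreign protein that consumes translation and folding capacity and can associate nonspecifically with DNA. A steep growth penalty as expression rises is plausible. Cas9 might also sensitise cells to copper, although that would leave the practical limit in the same place.

Copper also induces its own export and detoxification systems. Might cells adapt, weakening induction and making a higher dose usable? That is possible in principle, but the slowing at 30 µM is progressive, which points towards accumulating burden. Waiting for recovery there would risk selecting cells that had lost expression. At 25 µM, steady growth gives no such warning, and the planned western will show whether the harvested cells contain Cas9.

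Does dilution change the exposure? Peptides in the medium bind copper, so the threshold belongs to this medium and should not be read as a general property of the strain. Repeated dilution into the same copper-containing recipe renews both metal and nutrients, however, and keeps density within a limited range. It also prevents the starvation that would push Myxococcus away from vegetative growth.

Copper will alter some proteins even at a harmless dose, but the treated parent accounts for that response, while the uninduced cultures cover carriage of the construct and leaky expression. Finer titration might gain a few micromolar, at the price of sitting closer to a concentration already incompatible with balanced growth over 48 hours.

On those pilot results, yes, I would expect about 25 µM to be the usable ceiling under your conditions. Make up the induction medium at that concentration.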